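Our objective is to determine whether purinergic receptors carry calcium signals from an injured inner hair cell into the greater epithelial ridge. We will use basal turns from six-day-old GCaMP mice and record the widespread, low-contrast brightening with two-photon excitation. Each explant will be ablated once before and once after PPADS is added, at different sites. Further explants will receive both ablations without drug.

The whole protocol will also be run on several littermates lacking GCaMP, using identical lesions, locations and imaging settings. Such tissue can itself brighten for about a minute and respond to PPADS, mimicking calcium blockade. Its amplitude is uncertain and will be measured here.

For each explant, we will calculate the background-corrected rise above the 30-second baseline, then subtract the second response from the first. A calcium interpretation requires that signals trace expressing cells, and that both rise and reduction clearly surpass those without GCaMP. Otherwise, we will report PPADS-sensitive brightening.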